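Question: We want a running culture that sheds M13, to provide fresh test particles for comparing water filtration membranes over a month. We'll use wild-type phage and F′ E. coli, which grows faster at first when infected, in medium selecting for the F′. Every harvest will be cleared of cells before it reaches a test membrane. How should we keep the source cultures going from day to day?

Best answer: Most people would worry about bacteria fouling the membranes, but your clearing step deals with that.

The weak point is asking a dividing population to go on making something from instructions that it needn't keep. When those instructions sit outside the chromosome, some offspring can miss out, and production can fade while the culture thrives.

Here the instructions are the M13 genome. Under plain daily dilution, most cultures can cease to yield phage within three weeks, probably through imperfect inheritance. F′ selection and the initial growth advantage don't prevent it. A membrane challenged with an empty harvest would then seem to remove phage perfectly.

Feed in about 1% uninfected cells whenever you subculture, which can sustain production, probably by starting new infections. For each 200 µl, use 196 µl of medium, 2 µl of old culture and 2 µl of a hundredfold dilution of the original host, grown overnight from frozen stock to a similar density. Don't take vigorous growth as evidence of shedding. Spot filtrates on a lawn of that host at least every five passages, and titre the feed for every membrane test.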